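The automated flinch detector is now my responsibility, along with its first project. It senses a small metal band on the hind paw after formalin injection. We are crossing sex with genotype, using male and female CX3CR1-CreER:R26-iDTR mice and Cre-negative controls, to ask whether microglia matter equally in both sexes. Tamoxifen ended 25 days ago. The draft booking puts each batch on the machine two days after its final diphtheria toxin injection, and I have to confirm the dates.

A quick analysis would label the whole genotype difference microglial, although on day 2 the dorsal root ganglia would be missing their macrophages too. The 25-day gap does not shield those cells, and they can promote pain. Even an apparent sex difference might belong to them. The detector cannot distinguish these causes, and I do not know how large the bias would be.

I will stagger dosing so that every batch receives formalin and is recorded three days after its last injection. Ganglion macrophage numbers should have recovered by then, with spinal microglia still mostly gone.

Support for this window is slim, so I will first check each sex before toxin and on days 2 through 4. I need Iba1 counts in cord and lumbar ganglia, plus F4/80 counts in paw skin. Relative to controls, ganglia and skin should be near one and cord low.

I will stain the recorded animals as well, because fewer late flinches with normal early flinching would not identify the missing cells. My report will note that brain microglia were also ablated and that restored macrophage numbers do not guarantee normal function.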